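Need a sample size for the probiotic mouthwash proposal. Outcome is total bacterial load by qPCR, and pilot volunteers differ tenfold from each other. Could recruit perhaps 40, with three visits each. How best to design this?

Recruit all 40 into a randomised, double-blind, placebo-controlled crossover. Each person acts as their own control, so stable differences between volunteers cancel out. Use the three visits for baseline and the end of each treatment period, with perhaps two weeks per treatment and a four-week washout, assigning 20 people to each order.

Power it on log10 load. Assuming a within-person SD of 0.4, the SD of paired differences is 0.57, and 30 completers give 80% power to detect a twofold change (0.3 logs) at two-sided 5% significance. Recruiting 40 therefore allows 25% dropout. That SD is my assumption, so check it by sampling ten pilot volunteers twice, a few weeks apart. An SD of 0.3 needs about 18 completers, while 0.5 needs 46.

Analyse with treatment and period as fixed effects and participant as a random effect. To reduce noise, collect morning saliva before eating or brushing, at least 12 hours after rinsing, and run each person's samples on one plate. Add a strain-specific qPCR, because the probiotic itself counts towards total load.

If the strain is likely to persist through washout, use parallel arms of 20, with two follow-ups and adjustment for baseline, accepting that only a larger effect will be detectable.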